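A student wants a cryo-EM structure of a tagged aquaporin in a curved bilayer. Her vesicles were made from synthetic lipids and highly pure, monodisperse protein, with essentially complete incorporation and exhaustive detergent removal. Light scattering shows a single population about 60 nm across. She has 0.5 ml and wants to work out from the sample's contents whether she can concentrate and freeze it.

Image background depends on what shares the ice with the particles, which in turn depends on where the sample came from. Vesicles captured from sonicated cells can carry residual proteins, fragments and elution protease. These probably obscure the signal, which is why such eluates are run through size exclusion and the void is frozen.

Her vesicles were assembled from pure components, so neither lysate nor elution protease is present, and almost no protein remains free. A column would have little to remove. She should concentrate to about 30 µl, freeze promptly and screen as usual.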